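A molecular modeller would naturally assume that a protein pocket scoring below FTMap's accepted cutoff is a poor drug target. Yet that cutoff comes from soluble proteins, and many real regulatory pockets in G protein-coupled receptors miss it, probably partly because other sites compete for the simulated probes. A pass mark validated on one class can misjudge another.

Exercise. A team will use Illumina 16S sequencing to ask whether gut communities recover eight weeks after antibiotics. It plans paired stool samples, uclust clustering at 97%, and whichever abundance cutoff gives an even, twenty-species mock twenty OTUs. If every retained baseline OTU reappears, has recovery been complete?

Solution. The pass mark is validated only on abundant organisms, leaving scarce ones unprotected. The mock stands where the soluble proteins did, and rare gut residents are the rejected pockets. Any that the antibiotic eliminated could already be missing from the baseline list, exaggerating recovery. The result would show only that the commoner organisms returned.

The team should not tighten its filter just to correct the mock. It should begin at 0.005% of total reads, review the stool OTUs removed, and test whether recovery holds across neighbouring cutoffs at equal depth. If the mock is still several times too rich, it should investigate chimeras and contamination and replace uclust with UPARSE, mothur or a denoiser, which usually leave far fewer artefacts.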